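An efflux assay measures how quickly cells export a preloaded drug. With the transporter OCT1, a second substrate added outside should hasten export, yet can slow it, possibly by entering and occupying the transporter's inner face. Any process can be held back by an unseen rival for something it needs.

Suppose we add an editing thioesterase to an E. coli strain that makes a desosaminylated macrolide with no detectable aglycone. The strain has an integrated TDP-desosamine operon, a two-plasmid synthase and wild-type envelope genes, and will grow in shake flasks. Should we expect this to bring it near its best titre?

Here envelope sugar pathways are the rival, and the contested item is desosamine's precursor. Expect a modest gain at most, possibly leaving a tenfold one untouched. Unlike retained drug, however, aglycone need not pile up: sugar genes can depress total polyketide output, and nobody knows why. Complete conversion therefore cannot certify sugar supply.

1. Grow matched strains with and without the sugar genes, in triplicate.
2. Calibrate each compound separately. Divide the producer's molar glycoside plus aglycone by the control's aglycone.
3. If the ratio is far below one, inactivate rmlC, wecDE and vioAB where present, retaining rmlA and rmlB.
4. Remeasure glycoside titre, including extra tenfold and hundredfold dilutions.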